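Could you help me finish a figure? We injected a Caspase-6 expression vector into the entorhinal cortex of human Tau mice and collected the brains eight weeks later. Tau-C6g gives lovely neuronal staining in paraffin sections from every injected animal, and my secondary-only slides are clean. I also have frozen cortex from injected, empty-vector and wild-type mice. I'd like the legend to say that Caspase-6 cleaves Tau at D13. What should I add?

That legend needs a denaturing western, because Tau-C6g can give equally lovely staining in mice that have no epitope for it. Neither consistency nor clean secondary-only slides exclude this.

1. Make your standard from about 200 ng of recombinant human Tau and 330 ng of active Caspase-6, incubated at 37°C for one and four hours. Save some uncut Tau.
2. Digest 100 µg of heat-cleared, acetone-precipitated human Tau brain extract likewise, in caspase buffer.
3. Run these beside roughly 20 µg of lysate from each mouse. Dilute Tau-C6g so that it sees only the cut form of the standard.
4. On duplicate blots, check that digestion removes the Tau12 epitope while total Tau remains.

You can make your claim if a Tau-sized band is stronger with Caspase-6 than with empty vector, and is absent from wild-type cortex and uncut Tau. If nothing appears, write "inconclusive". This blot can miss even deliberately digested brain Tau and remains unproven for cleavage in living animals. Meanwhile, label your images "Tau-C6g immunoreactivity, which does not establish cleavage".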